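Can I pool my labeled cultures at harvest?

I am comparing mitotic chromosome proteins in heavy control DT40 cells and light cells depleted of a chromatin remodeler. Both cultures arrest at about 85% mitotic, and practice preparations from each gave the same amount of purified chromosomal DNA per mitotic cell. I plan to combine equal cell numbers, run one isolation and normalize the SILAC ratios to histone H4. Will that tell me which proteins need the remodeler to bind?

Best answer: Yes, go ahead. Pooling at harvest misleads when a depletion weakens chromosomes, as condensin loss appears to. The mutant's chromosomes are then lost preferentially, even in a shared tube, and their proteins all look depleted. That case calls for separate isolations and mixing by DNA mass before any H4 correction.

Your practice preparations gave equal DNA per mitotic cell, so the two populations are recovered equally well. Separating them would only add handling differences. Combine equal cell numbers, purify once, and divide each light/heavy ratio by the H4 ratio.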